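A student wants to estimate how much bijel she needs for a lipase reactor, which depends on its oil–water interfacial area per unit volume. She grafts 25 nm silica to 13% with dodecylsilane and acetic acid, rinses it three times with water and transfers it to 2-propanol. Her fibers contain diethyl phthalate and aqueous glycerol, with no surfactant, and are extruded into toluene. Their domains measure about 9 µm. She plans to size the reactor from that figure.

**1. Should she base the reactor on these domains?**

She should remake the fibers first. Three rinses leave the dispersion near pH 3, and the last aqueous pH influences particle charge even in 2-propanol. Raising it to 7–8 before the transfer can shrink domains about tenfold. Area per volume scales inversely with domain size, so her present figure could call for ten times more bijel than she needs to supply that area.

**2. How should she remake them?**

Moles of silane equal target fraction × silica mass × specific area × silanol density / Avogadro's number. With 140 m²/g and 4 × 10¹⁸ silanols/m², 13% takes 0.12 mmol/g. She grafts at 70 °C in ethanol, water and acetic acid, then centrifuges and redisperses in water three times.

The decisive step is to add 0.1 M NaOH until the aqueous dispersion measures pH 8, staying well clear of pH 10, above which silica dissolves. Two rounds of centrifugation and redispersion in 2-propanol follow, ending at 30–40 wt% solids.

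She extrudes a precursor with 16 wt% particles into toluene. Its liquids are about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Because the best pH and coverage depend on each other, she casts a small grid including 13% at pH 8 and 17% at pH 7.

**3. Which checks make the new area estimate trustworthy?**

In 2-propanol, the particles should remain near their primary size and have a somewhat more negative electrophoretic mobility. Contact angles change too little to help. Reasoning that weakly charged particles adsorb faster would favor the coarser batch, and the true mechanism remains unsettled.

She therefore measures domains directly by confocal microscopy from core to rim, including any large water cavities, and calculates area from the whole profile. If she images in hexane, she adds 5 vol% pentanol and saturates it with cetyltrimethylammonium bromide to prevent disintegration, keeping those pieces out of the reactor.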